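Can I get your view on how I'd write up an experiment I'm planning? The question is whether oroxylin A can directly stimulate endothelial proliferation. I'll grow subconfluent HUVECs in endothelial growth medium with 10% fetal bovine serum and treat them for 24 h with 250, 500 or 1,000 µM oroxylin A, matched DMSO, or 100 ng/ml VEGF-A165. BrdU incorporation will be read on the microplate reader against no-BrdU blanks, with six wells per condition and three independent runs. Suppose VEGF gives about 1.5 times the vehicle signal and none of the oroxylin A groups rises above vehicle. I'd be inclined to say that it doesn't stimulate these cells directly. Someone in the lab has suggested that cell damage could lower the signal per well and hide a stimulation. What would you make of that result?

The VEGF response would tell you that the cells can be stimulated and the assay can detect it. But BrdU signal per well depends on both how many cells remain and how much DNA they are making, so I have to ask whether damage is plausible at your doses.

I think it is quite likely. Your lowest dose is 250 µM, and flavones of this kind commonly arrest or kill cultured cells at tens to a couple of hundred micromolar. Serum will bind some of the compound, but I wouldn't count on that protecting HUVECs for 24 hours. Towards 1 mM, I'd also expect precipitation.

Would the loss be big enough to matter? Even VEGF gives only 1.5-fold, so losing a third of the cells would cancel an equally strong stimulation. Matched DMSO doesn't control for the compound's own toxicity, and you have no low dose to fall back on. Signals below vehicle would point towards inhibition or damage, but even a flat result would be ambiguous.

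I'd extend the series down to roughly 0.1–100 µM, check for crystals, and measure cell number and LDH release in parallel wells. Imaging the fraction of BrdU-positive nuclei would also separate DNA synthesis from cell loss. If non-toxic doses give no increase while VEGF works, your conclusion would be fair for those conditions.

Your labmate is right, then. From the present design, you could write only that 250–1,000 µM oroxylin A did not increase BrdU incorporation per well.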